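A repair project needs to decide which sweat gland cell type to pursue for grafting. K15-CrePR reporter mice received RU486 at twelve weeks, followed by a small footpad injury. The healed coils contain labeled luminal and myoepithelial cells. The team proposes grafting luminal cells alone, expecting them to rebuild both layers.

Postpone that choice, because adult induction labels both layers, and each may simply have repaired itself. Even two-day dosing has this problem. Give new litters RU486 daily on postnatal days 5–9, when K15 appears luminal-selective, and let them reach adulthood before injury. Other labs report mixed results, so verify at day 22 that myoepithelial cells make up almost none of the labeled coil cells. The tracing supports trying luminal-only grafts only if myoepithelial labeling after healing exceeds what that baseline and leak in injured, age-matched vehicle controls can explain.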